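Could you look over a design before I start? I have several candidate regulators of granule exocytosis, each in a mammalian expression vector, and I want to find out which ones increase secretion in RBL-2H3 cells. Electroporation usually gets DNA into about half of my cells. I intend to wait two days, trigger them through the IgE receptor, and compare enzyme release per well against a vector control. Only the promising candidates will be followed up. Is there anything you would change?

Untransfected cells degranulate too, and a well reports everyone's output together. At your efficiency, each candidate will show only about half its real effect, so you risk discarding good ones.

I would use the second day of your wait for G418 selection. That sounds too short, but in this line it can be enough to approach 90% transfectants.

First check that all vectors, including the control, encode mammalian neomycin resistance. Prepare at least double your normal cell number to cover losses. Keep the drug out for 24 hours after the pulse, then give every culture 0.6 mg/ml for the following 24 hours. Remove the debris, count living cells, and plate the same number per well before sensitizing. Report supernatant activity as a share of supernatant plus lysate activity.

The approach has been characterized in only one lab, so begin with a resistant EGFP plasmid and measure enrichment by cytometry. Make sure selected controls respond to antigen and have low spontaneous release, typically under 3%. Run Munc13-4 as a positive control before rejecting any candidate.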